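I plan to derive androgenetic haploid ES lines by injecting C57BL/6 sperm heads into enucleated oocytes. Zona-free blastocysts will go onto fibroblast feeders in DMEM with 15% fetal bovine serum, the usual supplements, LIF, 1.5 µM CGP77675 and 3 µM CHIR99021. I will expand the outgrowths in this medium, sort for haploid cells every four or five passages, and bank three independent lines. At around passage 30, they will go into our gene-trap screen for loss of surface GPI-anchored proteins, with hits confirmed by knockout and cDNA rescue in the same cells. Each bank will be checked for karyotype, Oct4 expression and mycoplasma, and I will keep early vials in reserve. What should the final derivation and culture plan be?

My main practical risk is diploidisation, because a gene trap in one of two copies will usually leave GPI anchoring intact. Serum culture may allow diploids to accumulate fairly quickly, and I cannot predict the rate for these lines. Sorting every four or five passages addresses this directly, though, and three lines with early vials give me room to lose one. Only X-bearing sperm will yield lines, which reduces derivation efficiency without compromising the survivors.

Thirty passages with Src and GSK3 inhibitors could also alter methylation, and androgenetic cells begin with only paternal imprints. That would matter if I wanted to make mice or compare these cells with biparental ones. Here, mutants and unmutated cells come from the same line, with the same medium and passage history, so any general drift is shared. GPI synthesis is a housekeeping pathway, and I see no good reason to expect it to depend on intact imprints. Changing the medium or profiling methylation would be unlikely to improve the screen.

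An individual clone could still lose surface staining through silencing or a spontaneous mutation, particularly in Piga, leaving an innocent insertion to take the credit. A fresh knockout would fail to reproduce that phenotype, and cDNA rescue in the same cells tests for off-target or clonal effects. Carried-over feeders express GPI-anchored proteins, so they should fall outside the negative population I want. Differentiation could change an individual surface marker, but LIF, feeders and the Oct4 check limit that risk, and the same validation would catch chance cases. Karyotyping and mycoplasma testing cover the other likely faults in a bank.

I will go ahead as written, deriving and expanding on feeders in serum and LIF with 1.5 µM CGP77675 and 3 µM CHIR99021. I will sort on the planned schedule, bank and check three independent lines, and screen at around passage 30.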